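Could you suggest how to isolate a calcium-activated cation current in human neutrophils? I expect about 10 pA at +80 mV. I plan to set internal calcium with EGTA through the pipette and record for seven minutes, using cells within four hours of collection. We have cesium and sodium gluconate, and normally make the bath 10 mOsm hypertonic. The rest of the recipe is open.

Your starting ingredients make a competing signal less likely without removing its source. Systems described as off often keep some activity, which matters most when the wanted signal is faint. Mouse geneticists meet this pattern with Ai65F, a reporter meant to stay dark until a recombinase unlocks it. For unknown reasons it lights up some blood vessels anyway, suggesting gene expression there.

Your supposedly dark background is the swelling-activated anion current. It develops over the same minutes in which your calcium buffer takes effect, so you could easily count it as a calcium response.

Neutrophils need no swelling to produce this current, because dialysis is enough, and even gluconate passes through the channel. Perforated patch would avoid it but cannot deliver EGTA, so you need a blocker. Replace most chloride on both sides with gluconate, keep pipette ionic strength near 150 mM, and put 100 µM NPPB in every bath. Raise total calcium to allow for binding by gluconate. Before fixing the recipe, check whether NPPB alters your cation current. If it does, try DCPIB at 10–20 µM and test it in the same way.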